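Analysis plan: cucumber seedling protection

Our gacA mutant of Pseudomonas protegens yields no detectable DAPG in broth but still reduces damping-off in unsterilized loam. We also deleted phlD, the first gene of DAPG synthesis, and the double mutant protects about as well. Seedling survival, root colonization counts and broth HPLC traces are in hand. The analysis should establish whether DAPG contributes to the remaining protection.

The phlD comparison will be treated as inconclusive. Both strains may retain enough PhlABC activity to make DAPG from phloroglucinol supplied by roots, neighbors or loam.

We will delete phlA in frame in the gacA background and compare all three strains in loam. Each will also grow on agar with solvent or phloroglucinol (50 µg/mL, confirmed noninhibitory alone) for DAPG and inhibition measurements.

We will infer probable production from outside precursor if only the phlA deletion weakens protection and prevents rescue by feeding. DAPG will be called probably dispensable here only if neither deletion weakens protection.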